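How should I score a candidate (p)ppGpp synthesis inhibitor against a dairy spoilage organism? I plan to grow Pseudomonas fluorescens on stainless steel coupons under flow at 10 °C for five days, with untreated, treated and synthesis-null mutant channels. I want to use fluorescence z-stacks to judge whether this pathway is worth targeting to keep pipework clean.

Find out whether rinsing changes your answer. In three-day plastic flow cells, null mutants of Pseudomonas aeruginosa leave only residual aggregates. Cold steel needs its own test, since counting loose cells would undersell the target and stripping weak biofilm would oversell it.

Mark fields in all three groups, film for drift at growth flow, and take stacks. Run the same much faster flush through each, keeping untreated structures intact, then reimage. Express biomass relative to untreated at both stages. If the ratios hold, score without flushing. If they drop, base your recommendation on both sets.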